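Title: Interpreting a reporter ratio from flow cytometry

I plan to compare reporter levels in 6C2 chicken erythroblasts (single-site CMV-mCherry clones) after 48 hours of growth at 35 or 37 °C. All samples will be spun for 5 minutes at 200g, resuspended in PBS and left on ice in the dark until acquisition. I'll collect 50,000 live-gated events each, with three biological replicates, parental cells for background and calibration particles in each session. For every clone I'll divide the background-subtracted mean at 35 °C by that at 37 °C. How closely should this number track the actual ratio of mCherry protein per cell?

Let's ask what could change fluorescence per molecule between our cultures. Temperature does affect brightness directly, by roughly a percent per degree, but that effect reverses almost instantly. Both samples sit in the same ice-cold PBS and pass through the same instrument, so it cancels.

What the cells could remember is folding and chromophore maturation. We can set a maturation half-time of roughly 40 minutes against a doubling time of roughly 15 hours, with dilution being the main loss for this stable protein. That leaves about 4% immature. Even if cooling slowed maturation by 20% and left growth unchanged, we would have about 5% immature, moving our ratio by 1%. A 10% error would need maturation to slow more than threefold, which is implausible over two degrees. Some mCherry never becomes fluorescent, but that fraction should also barely shift over this interval.

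Our 48 hours cover only about three doublings, so protein levels may still be settling, but fluorescence follows whatever has accumulated.

We should therefore expect the ratio to track mCherry protein per cell closely, within roughly 5%, for clones well above background and within the detector's linear range. The plan is sound as written.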